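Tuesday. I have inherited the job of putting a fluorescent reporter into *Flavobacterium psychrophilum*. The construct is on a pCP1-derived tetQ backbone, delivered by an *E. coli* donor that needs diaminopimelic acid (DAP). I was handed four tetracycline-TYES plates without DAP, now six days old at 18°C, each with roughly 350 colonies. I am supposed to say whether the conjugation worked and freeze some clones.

What would I see if nothing had transferred? Possibly these very plates. This species can throw hundreds of false positives on tetracycline-TYES by days 6–7, even with an empty donor. Leaving out DAP only removes *E. coli*, so I cannot claim anything yet.

I can restreak twenty random colonies next to the parent and try plasmid preps. PCR straight off these plates could fool me with leftover donor DNA. Even if all twenty were negative, I could only put the true fraction below about 3/20, or 15%, with 95% confidence.

My effort is better spent fixing the selection. I will put aac(6′)-aph(2″) in place of the tetQ coding region, under the existing expression signals, and repeat on 10 µg/mL gentamicin. Real clones ought to show in 3–4 days.

I don't know that our strain will behave, so I also need a plasmid-free donor mating with identical cell numbers, agar batch and timing. I will check both daily, pick while that control is empty, and freeze only restreaked clones that yield plasmid.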